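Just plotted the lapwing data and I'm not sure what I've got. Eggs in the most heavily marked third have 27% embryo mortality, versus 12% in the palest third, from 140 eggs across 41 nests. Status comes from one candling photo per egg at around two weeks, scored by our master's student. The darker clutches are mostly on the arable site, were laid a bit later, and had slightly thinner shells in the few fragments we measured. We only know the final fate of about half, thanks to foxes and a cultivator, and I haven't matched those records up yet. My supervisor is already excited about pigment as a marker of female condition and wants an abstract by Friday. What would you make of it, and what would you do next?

My first suspicion is the scoring. Heavy markings hide vessels, so a live dark egg is more easily called dead from one photo, which could produce your whole pattern. I'd check in this order:

- Match the fate records today. Any egg scored dead that hatched is a definite error, and if those cluster among dark eggs, you have an artefact. Treat eggs lost to foxes or the cultivator as unknown.
- Have a second person rescore the photos without knowing the hypothesis, fates or first scores, allowing "unreadable". Where the blunt end is lit, score the air cell border, which is usually easier to see than vessels: sharp suggests alive, while blurred suggests dead or infertile contents breaking down. This cue is imperfect and may differ in lapwings, so check it against known fates in both dark and pale eggs. See whether the original dead calls show positive evidence of death or simply no visible vessels.
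- If the deaths hold up, site and laying date are the next likeliest explanations. Plot within sites, then fit a binomial mixed model with continuous pigment score, site and date, and nest as a random effect.

Expect wide intervals, since you're comparing roughly 13 deaths with 6, and a few failed clutches could account for that. The fragments are too few to interpret, and nothing here measures female condition.

Show your supervisor the fate comparison before drafting. If the pattern survives, submit it as a preliminary association between marking and apparent mortality. If not, write about candling reliability in marked eggs, or wait. Next season, use an egg heart monitor, validated on dark shells, and open unhatched eggs under licence.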